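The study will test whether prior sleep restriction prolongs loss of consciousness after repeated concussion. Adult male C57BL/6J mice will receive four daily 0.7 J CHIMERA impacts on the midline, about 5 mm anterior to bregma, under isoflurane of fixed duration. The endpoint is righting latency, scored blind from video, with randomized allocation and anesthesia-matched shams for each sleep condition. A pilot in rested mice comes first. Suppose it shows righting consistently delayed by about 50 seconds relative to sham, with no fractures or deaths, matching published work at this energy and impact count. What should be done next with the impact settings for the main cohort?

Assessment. The settings must produce a measurable injury effect while leaving room for sleep restriction to lengthen it. A consistent delay of about 50 seconds is readily resolved on video, and latency can rise well beyond that without reaching a ceiling. Greater energy might widen the separation from sham, but it would also risk fractures, apnea and deaths, selectively removing the animals with the longest latencies.

The impact position deserves attention because 5 mm anterior to bregma is well forward, around the olfactory bulbs, where a piston could injure the nasal and frontal bones. If the blow were mainly facial, delayed righting might be a poor measure of concussion. CHIMERA, however, injures largely by accelerating a freely moving head, so the affected tissue need not lie beneath the contact point. Four impacts at this position have produced the expected delay with no fractures. Moving the piston would change the head's motion and forfeit that validation without correcting any observed fault.

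Sleep loss can itself deepen isoflurane anesthesia and slow emergence, which could imitate prolonged traumatic unconsciousness. The design already covers this through fixed exposure and shams for each sleep condition. The relevant comparison is whether the delay over sham is larger in restricted mice than in rested mice, and no alteration of the impact would make that comparison cleaner.

The remaining possibility is that settings tolerated by rested animals prove excessive after restriction. The pilot cannot exclude this, but brief sleep loss is unlikely to weaken the skull, and a short delay with no mortality suggests a reasonable margin. Slower recovery is also the very effect under study. Lowering the energy in anticipation could erase the injury signal in the rested group, while a second pilot would spend animals answering part of the main question.

The main cohort should therefore proceed with four daily 0.7 J impacts at the piloted position and the same anesthetic duration. Confidence in these settings is high, and further optimization is unwarranted.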